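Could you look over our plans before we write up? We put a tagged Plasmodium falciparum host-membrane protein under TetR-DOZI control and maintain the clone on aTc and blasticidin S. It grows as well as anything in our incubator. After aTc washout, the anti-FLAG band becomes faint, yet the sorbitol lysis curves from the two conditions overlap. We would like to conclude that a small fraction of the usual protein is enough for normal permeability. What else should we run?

Measure both arms against the unmodified parent before drawing that conclusion. Your clone may already be impaired on aTc through incomplete rescue, the tag or selection. Overlapping curves would then show two equally defective cultures. Rich medium can support normal growth even when more than half of permeability is gone.

1. Grow the clone without blasticidin S for about four weeks, keeping the aTc, because this selection can suppress permeability.

2. Assay parent and clone, each with and without aTc, at matched stages. Calculate P = 1/lysis half-time, without rescaling either line to its own control.

3. Work out B = P(clone, +aTc)/P(parent, +aTc) first. This is the number your claim most depends on. Then calculate W = P(clone, −aTc)/P(clone, +aTc). Provided aTc does not affect the parent, B × W is the fraction of normal permeability left. Report all three with confidence intervals.

4. Blot both lines with an antibody against the native protein. Anti-FLAG cannot compare them because the parent has no tag.

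5. If B and W are both near one, residual protein may suffice, although the protein could also be redundant or uninvolved. If B is low and W is near one, write that the line is impaired and that further depletion had no detectable effect. Nobody knows how common this is across genes, so your own measurement must decide.

6. Follow up a low B with independent clones, a tag-only control and an aTc titration. Failure of extra aTc to restore transport is inconclusive, as toxicity limits the dose.

7. Settle a flat result with a knockout, inducible if necessary, and check whether paralogue expression has risen. If you have an allele-specific inhibitor, continued sensitivity after washout indicates that residual protein still contributes.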